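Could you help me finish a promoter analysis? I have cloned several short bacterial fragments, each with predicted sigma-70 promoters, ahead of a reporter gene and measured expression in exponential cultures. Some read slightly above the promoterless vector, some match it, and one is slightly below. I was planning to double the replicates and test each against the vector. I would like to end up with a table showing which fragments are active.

Spend that effort on a control for each fragment. Inserts can change read-through, junction promoters or message stability, so each has its own background. Even your lowest fragment could be active, and further comparisons with the vector won't settle it.

First, identify −10 candidates on both strands, using mapped starts where possible.

Next, disable each with one substitution, such as thymine −7 to adenine, without changing length, junctions or regulator binding. Where several face the reporter, make individual mutants plus one lacking them all. Use that last version as the baseline, since neighboring promoters can interfere with each other.

Then measure everything together, including the vector, in one host and medium. Tabulate the intact mean minus the fully disabled mean. For independent cultures, the standard error is √(SE_intact² + SE_disabled²).

Score reproducible decreases as active, unchanged readings as no activity detected from those elements under these conditions, and fragments lacking mutants or transcript evidence as unresolved.

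Evidence on the usual size and direction of background shifts is thin. Compare each disabled fragment with the vector to see yours, and never share baselines between fragments.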